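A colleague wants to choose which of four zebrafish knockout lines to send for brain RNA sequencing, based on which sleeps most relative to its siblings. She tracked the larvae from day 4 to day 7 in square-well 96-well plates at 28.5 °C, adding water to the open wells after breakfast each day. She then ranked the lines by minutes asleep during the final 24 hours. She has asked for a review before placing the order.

I would confirm the ranking in sealed plates first. Her wells grew saltier between additions and were then suddenly diluted. Losing a fraction f of the water multiplies concentration by 1/(1 − f), so losing a fifth raises it by a quarter. Each addition also disturbed the fish. Behavior reportedly fades sooner under this routine, and because any full minute of stillness counts as sleep, a flagging line could rank as the sleepiest.

For the repeat, she should fill wells to rim level on the evening of day 4, dry the rims, and press optical qPCR film around each well. Oxygen is the natural worry, but larvae of this age tolerate the film without evident harm. She should set movement thresholds with it in place and leave it closed throughout. Bubbles can confuse tracking, so she needs extra larvae and must drop wells with bubbles or leaks before ranking.

The benefit is unquantified, and the salt explanation is untested. A refilled plate of siblings would show whether handling matters here. She should order sequencing once controls stay strongly rhythmic through the last day.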